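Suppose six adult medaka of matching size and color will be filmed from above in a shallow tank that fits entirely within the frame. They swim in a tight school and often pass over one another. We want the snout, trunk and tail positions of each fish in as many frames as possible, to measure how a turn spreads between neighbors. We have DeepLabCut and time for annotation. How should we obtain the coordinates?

Start from how coordinates are produced. Multi-animal DeepLabCut detects landmarks and assigns them to individuals, and when look-alikes crowd, it drops some. Every true point therefore ends up correct, misplaced, given to the wrong fish, or missing. Dividing by predicted points ignores the last outcome, so the score must be correct points divided by all true points.

Next, six fish that never leave make a fixed list of landmarks. A single-animal project can hold that list as separate body parts, such as `red_snout` and `green_snout`, given a visible cue to identity. To supply one, run multi-animal tracking, correct the swaps, and draw two tracked points per fish onto the video in individual colors. Label by those colors, estimating covered parts, then train EfficientNet_b0 and predict on marked video.

This recovers more correct points, sometimes with more misplaced ones. Always outputting every point may explain the gain, but so may the network or the corrected markers.

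For schooling fish, the benefit is established only on training videos. Score both trackers on hand-labeled, held-out overlaps, and switch if the marked project gets more right with tolerable misplacements.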